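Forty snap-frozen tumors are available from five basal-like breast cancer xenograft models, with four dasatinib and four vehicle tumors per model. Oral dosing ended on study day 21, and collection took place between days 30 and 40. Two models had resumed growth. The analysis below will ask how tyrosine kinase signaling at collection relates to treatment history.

Treated tumors will not be presumed recovered, since suppression after extended dasatinib can linger for weeks despite rapid drug elimination. We will measure tagged phosphotyrosine peptides, which can reveal changes that RNA sequencing misses, and take loading factors from the antibody-unbound fraction. For each model, log2(treated / mean control) is predicted to be negative at Src family, substrate, DDR1 and ephrin receptor sites. This prediction includes both regrowing models, so decreases will not be read as sensitivity. Prior support is modest, and comparing earlier with later collections will provisionally check duration.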